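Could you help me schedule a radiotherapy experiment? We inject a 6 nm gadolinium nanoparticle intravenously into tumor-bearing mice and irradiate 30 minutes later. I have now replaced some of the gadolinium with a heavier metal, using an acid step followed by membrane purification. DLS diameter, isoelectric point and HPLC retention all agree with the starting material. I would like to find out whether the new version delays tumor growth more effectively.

Hold off on fixing the irradiation time. Your particle sits where kidney filtration drops steeply with size, around 6–8 nm, and your workup may have removed its smallest members. DLS weights by the sixth power of diameter and can overlook a shift of 1–2 nm. All three checks can therefore agree while the new version circulates for hours longer.

First, run the two materials side by side by Taylor dispersion analysis with ICP-MS detection. Fit each trace with a sum of Gaussians to separate particles from fragments. For each component, compute D = r²t/(24σ²) from capillary radius r, mean elution time t and temporal variance σ². Convert to diameter with kT/(3πηD), where kT is thermal energy and η is viscosity.

Next comes the decisive work, which you need even if the diameters agree. Inject each material at the treatment dose in your tumor model. Collect at least three mice per material at 30 minutes, 1, 4 and 24 hours and 7 days. Assay each metal in blood, tumor, kidney, liver, spleen and the normal tissues you will irradiate. MRI can bridge gaps, but remember that you have changed the gadolinium per particle.

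For each material, pick a time when the tumor is still well loaded and blood and adjacent tissue levels have dropped. Choosing the tumor peak alone risks amplifying the dose to healthy tissue. Sample more closely if clearance occurs between collections.

Compare tissue metal ratios with the injected ratio, since agreement supports stability without proving it. Follow any rise in liver uptake with enzymes and histology. If the schedules end up different, add groups irradiated at the same interval before attributing a benefit to the heavier metal.

The evidence behind this concern is narrow, and size is only a proposed cause, so let your own curves set the schedule.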